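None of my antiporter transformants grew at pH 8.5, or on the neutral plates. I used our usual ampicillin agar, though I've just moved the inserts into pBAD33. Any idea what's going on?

It's the antibiotic. pBAD33 carries chloramphenicol resistance, so ampicillin will kill your transformants at either pH. It's an easy mix-up, because pBAD18 and pBAD24 are ampicillin vectors.

Retransform, allow an hour of recovery at 37 °C without antibiotic, and plate on neutral agar with about 25 µg/mL chloramphenicol. Make the stock at 25 mg/mL in ethanol and add it once the agar has cooled to about 55 °C. Include 0.2% glucose to keep the inserts repressed, and use LBK for both recovery and plating if your host is sodium sensitive. Leftover recovery mix in the fridge is worth plating too. Allow up to 24 hours or a little longer for colonies.

Check your host's markers first, because some antiporter mutants, including KNabc, are already chloramphenicol resistant. In that case you can't select pBAD33, and the simplest fix is to move the inserts into pBAD24 or pBAD18 and keep your ampicillin plates.

Run empty pBAD33 and a no-DNA control alongside. Growth without DNA means a resistant host or bad plates. If nothing grows, plate the cells without antibiotic to check viability, then try a fresh competent batch. If only the empty vector gives colonies, suspect the ligations or insert toxicity, and recover and verify the constructs in a cloning strain at 30 °C with glucose.

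Once you have colonies, grow them at neutral pH, wash out the glucose, and spot tenfold dilutions onto neutral and pH 8.5 plates containing arabinose. Try 0.002%, 0.02% and 0.2%, since too much of a membrane protein can mask rescue. Also make sure each insert brought its own ribosome binding site, because pBAD33 doesn't supply one.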